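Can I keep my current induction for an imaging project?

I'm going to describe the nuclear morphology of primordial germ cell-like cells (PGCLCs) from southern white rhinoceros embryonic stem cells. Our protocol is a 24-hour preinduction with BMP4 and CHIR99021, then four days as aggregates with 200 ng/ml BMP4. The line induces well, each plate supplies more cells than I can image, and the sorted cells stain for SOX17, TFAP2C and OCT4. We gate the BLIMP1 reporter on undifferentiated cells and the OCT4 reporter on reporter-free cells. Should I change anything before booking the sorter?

Best answer: No, your protocol suits the job.

The time to question the aggregate medium is when a line induces poorly after preinduction with BMP4 and CHIR99021. In that setting, further BMP4 can suppress PGCLC formation, and you would run aggregates without it beside the usual dose. For the same reason, BMP4-free aggregates make an unsafe negative control, since they may contain the very cells you want to count.

Your line already induces well at 200 ng/ml, and that settles the matter. You have more PGCLCs than you need, their identity is confirmed by staining, and your aim is to describe them. A dose comparison would use up cells and sorter time without answering any question your project asks. Your gates are also set on the right samples, with undifferentiated cells defining BLIMP1 background and reporter-free cells defining OCT4 background.

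Keep the preinduction and the 200 ng/ml aggregate dose as they are. On day 4, dissociate the aggregates, sort the live cells that are positive for both reporters, and take them on to imaging.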